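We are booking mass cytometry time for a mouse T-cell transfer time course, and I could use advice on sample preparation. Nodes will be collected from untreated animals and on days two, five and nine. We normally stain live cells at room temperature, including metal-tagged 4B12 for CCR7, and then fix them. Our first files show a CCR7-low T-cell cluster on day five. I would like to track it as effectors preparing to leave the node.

That cluster could contain cells receiving a strong signal to stay. Transfer may raise nodal CCL19, which can cover CCR7 and reduce 4B12 binding whether the antibody carries a metal or a fluorophore. The essential addition is a paired ligand-stripping step before staining and fixation.

Reports conflict, so validate it with your conjugate. Incubate untreated cells with CCL19 on ice and look for dimming. Then try ice-cold 0.2 M acetic acid with 0.5 M NaCl for 15–60 seconds. Select the minimum time that rescues the signal and spares viability, clustering markers and CCR7 on unloaded cells.

At every time point, including baseline, divide each mouse's chilled cells into acid and mock tubes. Quench straight away with plenty of cold buffered medium and wash twice. Stain cold if possible, since warmth allows ligand release and receptor recycling.

Define subsets without using CCR7, and report both signals. Recovery to the washed baseline suggests occupancy, whereas a sinking baseline suggests damage. Investigate any persistent deficit with intracellular staining and mRNA. Measure CCL19 to support the explanation, and count cells in nodes and target tissue before claiming either departure or retention.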